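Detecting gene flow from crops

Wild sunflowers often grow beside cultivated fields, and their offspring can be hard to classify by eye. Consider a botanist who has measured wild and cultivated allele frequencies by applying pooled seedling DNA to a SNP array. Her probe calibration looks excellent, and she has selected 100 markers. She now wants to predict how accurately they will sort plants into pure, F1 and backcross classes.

Good calibration does not prevent pools from exaggerating Fst, perhaps because scarce alleles escape detection. Fresh pools inherit the same fault. Its size is poorly established, so she should type some plants both ways and compare Fst against a common reference.

She then substitutes 0.025 for zeros and 0.975 for ones. Every pooled frequency f is redrawn from Beta(kf, k(1 − f)), with k = 200, until a value lands closer to the other population. If panel Fst declines by less than the measured inflation, she lowers k. These deliberately cautious frequencies become the inputs to her power simulation.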